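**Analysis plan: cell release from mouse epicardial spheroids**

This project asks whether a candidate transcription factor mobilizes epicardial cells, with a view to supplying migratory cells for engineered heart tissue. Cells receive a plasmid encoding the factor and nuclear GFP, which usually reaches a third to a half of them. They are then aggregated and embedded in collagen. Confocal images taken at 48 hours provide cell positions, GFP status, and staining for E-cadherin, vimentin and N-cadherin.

**Baseline.** Every transfection will include separately cultured spheroids receiving nuclear GFP alone, matched for size and transfection efficiency. These will supply the reference for every outcome. GFP-negative cells in test spheroids will count as exposed, because they share junctions, matrix and medium with expressing cells. Should they be the main cells released, a comparison within spheroids could make a mobilizing factor appear inhibitory. Rescaling by the control's positive-to-negative ratio would not correct that error.

**Scoring.** We will classify every cell as positive or negative, and as interior, edge or detached. Release, R, is the number detached divided by the number counted in the group concerned.

**Contrasts.** We will use differences, since control release may be zero.

1. The primary outcome is R(all, factor) − R(all, control).
2. The response of neighbors is R(negative, factor) − R(negative, control).
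3. The response of expressing cells is R(positive, factor) − R(positive, control), which includes whatever their neighbors do to them.

**Markers and shape.** Junctional E-cadherin will undergo the same contrasts at matched positions under identical imaging settings, without normalization to adjacent negative cells. We will also score vimentin and N-cadherin, because cells partway through a mesenchymal transition can keep E-cadherin. Blots and outgrowth area can conceal local changes, so neither will decide the outcome. Circularity, 4π × area/perimeter², will track emerging strands.

**Replication.** Each independent transfection will contribute one value per contrast. Variation among these values in a pilot will set the number of replicates.

**Confirmation.** Negative cells may include faint expressers or cells that have lost the plasmid. If negatives respond, we will mix dye-labeled, never-transfected cells with factor or control transfectants and compare release of the labeled cells.

**Reporting.** We will state the overall effect first, followed by the cells that carry it. Evidence for this kind of neighbor response is largely qualitative and its mechanism is unknown. Until mixing confirms it, we will describe findings only as consistent with one.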